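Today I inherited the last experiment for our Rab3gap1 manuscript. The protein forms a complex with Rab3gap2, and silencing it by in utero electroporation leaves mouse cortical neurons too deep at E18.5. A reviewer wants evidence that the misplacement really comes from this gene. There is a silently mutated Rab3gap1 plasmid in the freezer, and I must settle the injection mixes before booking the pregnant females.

Include a mix containing both resistant Rab3gap1 and Rab3gap2. These subunits support each other's stability and function, and I cannot assume the neurons have spare Rab3gap2 just because my hairpin leaves its transcript alone. The freezer plasmid by itself could fail even with a perfectly specific knockdown.

So I need five mixes: non-targeting control, then hairpin plus vector, Rab3gap1, Rab3gap2, or both. I don't know yet whether this complex needs the extra partner, and these groups will tell me. If Rab3gap1 alone fails, I will withhold judgment until I have scored the pair.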